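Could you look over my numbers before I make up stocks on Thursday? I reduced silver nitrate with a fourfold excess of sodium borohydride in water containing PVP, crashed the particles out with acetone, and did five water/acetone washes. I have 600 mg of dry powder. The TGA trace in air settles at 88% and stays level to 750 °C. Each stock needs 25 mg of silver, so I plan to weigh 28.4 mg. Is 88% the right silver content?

Treat 88% as a ceiling until you have measured silver directly. Your borohydride turned into sodium borate, which is poorly soluble in acetone-rich liquid. It can dissolve and come down again in each wash, so five rounds do not establish purity. In the furnace it loses water and then stays put, giving just as level a trace as silver does.

Here is my plan. If time is short, give step 4 priority.

1. Collect a powder diffraction pattern with copper radiation from about 5 to 90° 2θ. Inspect the region below silver's first peak, near 38°, for borates such as tincalconite.

2. Fit every crystalline phase by Rietveld refinement. The fractions leave out PVP and amorphous borate, and strong X-ray absorption can make silver's share read low.

3. Estimate the silver fraction as 0.88 × S / (S + 0.69T). S and T are the fitted weight fractions of silver and tincalconite, and 0.69 is the share of that salt's mass left after dehydration.

4. Digest an accurately weighed portion in nitric acid and determine silver by plasma emission spectroscopy, atomic absorption or thiocyanate titration. Divide 25 mg by the measured fraction. If it were 0.76, for example, you would weigh 32.9 mg.

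5. Compare the assay with 88%. Agreement supports a residue of pure silver, whereas a lower value calls for boron and sodium analysis. Weight loss below about 200 °C may be hydrate water, but borate can be present without it.

6. If you need the salt gone, dialyze, ultrafilter or centrifuge using only water. Dry the product and repeat the assay before weighing out stocks.

Borate can reach roughly a fifth of the crystalline material, enough to leave your stocks about a sixth short. Evidence on how much is typical is thin, so let your own assay set the mass.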